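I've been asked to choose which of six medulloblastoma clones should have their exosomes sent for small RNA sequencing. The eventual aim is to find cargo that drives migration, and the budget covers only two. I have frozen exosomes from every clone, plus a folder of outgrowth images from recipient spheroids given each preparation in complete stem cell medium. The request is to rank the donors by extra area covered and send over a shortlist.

These recipients were still secreting their own exosomes, in medium full of growth factors. Active preparations could therefore score zero, and I might be ranking noise. Before shortlisting, I'll find a GW4869 dose that lowers vesicle release per cell without harming viability over the assay. Then I'll test each preparation against plain liposomes, with and without continuous inhibitor, matching DMSO. I'll rank on rescue: normalised area with inhibitor plus exosomes, minus that with inhibitor plus liposomes. My shortlist will then identify exosomes that support migration when the recipient's supply is reduced, which is all I can claim.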